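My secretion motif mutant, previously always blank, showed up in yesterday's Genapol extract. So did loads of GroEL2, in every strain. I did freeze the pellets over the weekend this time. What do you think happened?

Most likely the freeze-thaw damaged the cells, and Genapol then washed out their contents. GroEL2 in every strain points to general leakage, which would also release your mutant protein, so this blot can't tell you about secretion.

Repeat with fresh mid-log cultures and extract straight after harvesting, resuspending gently. Freeze half of one pellet and extract it alongside: GroEL2 in only that half confirms the cause. If fresh cells leak too, make new Genapol, check its concentration and shorten the incubation. Spin the extract twice to remove stray cells.

When you need a weekend stopping point, freeze the cleared extracts and the extracted pellets separately.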